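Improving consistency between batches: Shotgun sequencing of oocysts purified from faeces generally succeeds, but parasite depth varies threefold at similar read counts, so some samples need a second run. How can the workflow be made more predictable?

The likeliest cause is a varying share of bacterial and host DNA, so measure the parasite fraction before committing to full depth. Sequence each library to around 100,000 to 500,000 read pairs, map to the reference and repool accordingly. A library that is 25% parasite needs three times the reads of one at 75%. Allow about 20% extra as a margin.

Existing data can confirm this quickly. If depth tracks the percentage of reads mapped, classify the unmapped reads to identify the contaminant. If mapping rates are similar, look for high duplication, which calls for more input DNA and fewer PCR cycles, or short, overlapping inserts, which call for gentler disruption or tighter size selection.

To reduce the variation itself, standardise the cleanup. Repeat the flotation when debris is visible, treat intact oocysts with fresh bleach at a fixed concentration, time and temperature, and wash three times. About 0.5% sodium hypochlorite for 10 minutes on ice is a reasonable start for Cryptosporidium, while Eimeria tolerates considerably more.

Keep oocyst numbers and storage times similar too. With Eimeria, the parasite share can rise for weeks after sporulation, probably because contaminating DNA decays. If your freshest batches map worst, try holding them for about five weeks in 2% potassium dichromate at about 21°C with agitation, although already pure preparations may gain little.

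Where a pilot run is impractical, parasite qPCR copies per nanogram of DNA make a useful substitute, calibrated against extracts already sequenced. Samples that remain very impure are better repurified or enriched by hybridisation capture.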